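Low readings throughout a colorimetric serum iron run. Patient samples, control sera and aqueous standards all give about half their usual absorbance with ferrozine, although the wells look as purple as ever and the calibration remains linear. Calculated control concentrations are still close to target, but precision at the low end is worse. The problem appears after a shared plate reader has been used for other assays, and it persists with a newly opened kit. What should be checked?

Check the reader's wavelength first, which should be 562 nm for ferrozine. Normal colour with proportionally low readings suggests measurement off the peak. Calibration cancels the loss, but low-end precision suffers.

- Reload the iron protocol and confirm that any 560 nm filter is actually in its assigned position.
- Look for a leftover reference wavelength, since one near 600 nm subtracts real signal. Turn it off or use 700 nm or above.
- Confirm the usual pathlength correction and well volume, as losing the correction can roughly halve readings.

Rereading the same plate on another reader quickly confirms an instrument problem. If correct settings don't help, test the reader with an absorbance check plate. Once it's fixed, repeat the low patient samples with fresh calibration and controls, and lock the protocol.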